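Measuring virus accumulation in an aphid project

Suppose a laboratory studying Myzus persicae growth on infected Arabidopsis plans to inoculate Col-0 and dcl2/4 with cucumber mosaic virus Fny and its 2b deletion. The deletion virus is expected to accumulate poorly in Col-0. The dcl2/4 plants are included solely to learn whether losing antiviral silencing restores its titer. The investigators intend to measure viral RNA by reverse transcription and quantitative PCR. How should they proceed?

The usual approach is to compare viral RNA levels, and its weakness is that matching levels do not guarantee matching effects on aphids. In dcl2/4, both viruses reduce aphid growth, although only the deletion virus causes the feeding deterrence of normal infection. Anyone using that host to explain aphid performance therefore needs feeding recordings and recovery tests, with intact virus in Col-0 as the standard.

Here, however, the mutant answers a question about accumulation alone. Nothing an aphid might do on these plants bears on that answer, so the ordinary RNA assay is sufficient.

First, grow both genotypes together and assign plants of each to mock, intact and deletion treatments. Inoculate them at the same age with matched doses, using several independent plants per group.

Second, harvest comparable systemic leaves on the same day. Avoid the inoculated leaves, where leftover inoculum could add to the signal.

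Third, extract RNA and reverse-transcribe equal amounts. Amplify a viral region that both viruses share, along with a plant reference transcript that is stable across treatments. Include no-template controls and check amplification efficiency with a dilution series.

Fourth, subtract the reference threshold cycle from the viral threshold cycle to obtain ΔCt for each infected plant. Subtract the mean ΔCt for intact virus in the same genotype to obtain ΔΔCt. When both products approximately double each cycle, relative abundance is 2^(−ΔΔCt).

Finally, compare the gap between the viruses in Col-0 with the gap in dcl2/4, calculating confidence intervals on the ΔCt scale with plants as replicates. If the deletion virus lags in Col-0 but reaches about the intact level in the mutant, conclude from the RNA alone that losing antiviral silencing restores its titer.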